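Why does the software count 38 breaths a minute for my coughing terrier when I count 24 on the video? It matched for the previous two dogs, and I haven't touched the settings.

The software is most likely counting some breaths twice. A cough, or a brief hesitation followed by an abdominal push, can take the flow across the detection threshold and register as a new breath. Settings that suited the previous two dogs can fail on that pattern.

Display 30 to 60 seconds of raw flow with the breath markers, alongside exactly the same stretch of video. If the extra markers cluster around coughs, exclude those and the next two or three breaths. If they fall within expiration or in the pause, check the zero and require a real inspiration before a new breath counts. I'd start with a minimum inspired volume of about a quarter of this dog's usual tidal volume and a minimum cycle of one second, as the true breaths last about 2.5 seconds. Drop that time limit for dogs that breathe fast or pant.

Severe bronchial collapse can also cause extra markers, as a fast exhalation gives way to a long, low-flow tail where noise crosses zero. If that shape repeats with a good mask seal and visible expiratory effort, count the tail as expiration and consider airway imaging, since the trace alone isn't diagnostic.

If each marker instead sits on a full breath, the video may be missing shallow ones, or the software may be averaging in a spell of panting.

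Check any new settings against the previous two dogs, and mark ten clean breaths by hand if detection remains unreliable. Recalculate tidal volume and the inspiratory and expiratory times too, since split breaths distort those as well.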